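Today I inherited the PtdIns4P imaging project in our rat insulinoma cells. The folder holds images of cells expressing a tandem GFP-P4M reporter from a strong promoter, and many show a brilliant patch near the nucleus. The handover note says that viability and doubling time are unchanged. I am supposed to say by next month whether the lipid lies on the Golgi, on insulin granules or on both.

Before anything else, I need insulin staining in reporter cells beside cells with no reporter. In Toxoplasma, abundant P4M can bunch granule cargo into a Golgi-like spot while growth carries on normally. Our patch could likewise be the reporter's own work, and doubling time would not tell me. I don't know that this happens in rat cells, so I must check.

The tandem worries me, because tighter binding should tie up more lipid. I'll try the weaker GOLPH3, with non-binding P4M K568A as a control. That mutant should lose the patch either way, so its insulin pattern is what counts.

For each condition, I'll call the cargo dispersed, clustered or absent in at least 50 cells, in three replicates, with GFP hidden. Then I'll group cells by total fluorescence and map only where cargo resembles the reporter-free cells. A trans-Golgi co-stain will identify the compartments, and I'll flag dividing cells.

If insulin bunches abnormally only with bright, functional reporter, I'll check secretion and describe that patch as induced.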